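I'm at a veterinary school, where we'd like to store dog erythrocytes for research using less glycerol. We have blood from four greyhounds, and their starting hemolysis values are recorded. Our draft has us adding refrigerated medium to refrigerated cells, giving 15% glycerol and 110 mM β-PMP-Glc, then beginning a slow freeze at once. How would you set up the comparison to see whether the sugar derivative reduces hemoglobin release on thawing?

Your cells never meet the glucoside while warm. For human erythrocytes, that can turn a protective additive into one that lowers survival 10–20 percentage points beneath glycerol alone. They need about 5–10 minutes at room temperature to benefit. Slow uptake in the cold might explain this, but the mechanism is unproven, and the narrow human evidence may not carry over to dogs.

Bring cells and medium to room temperature, combine them, and make 10 minutes your provisional standard. Then split each dog's blood across 0, 5, 10 and 30 minutes of contact, on the bench and on ice. Give every arm an additive-free partner, and schedule mixing so all arms begin cooling together.

Next, vary the concentration upward and downward. Do not interpolate from zero, because 55 mM can harm human cells even though 110 mM helps.

After a 37°C thaw, calculate percent hemolysis as 100 × (1 − hematocrit fraction) × supernatant hemoglobin / total hemoglobin. Adopt a condition only if it beats its partner without raising methemoglobin.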